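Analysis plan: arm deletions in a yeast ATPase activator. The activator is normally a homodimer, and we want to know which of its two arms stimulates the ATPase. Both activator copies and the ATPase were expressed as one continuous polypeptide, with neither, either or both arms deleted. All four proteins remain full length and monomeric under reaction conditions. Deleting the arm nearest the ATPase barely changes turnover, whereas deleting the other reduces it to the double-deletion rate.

Purification establishes what a complex contains only at capture. When one subunit is a separate chain, deleting a partner contact can release it to form wild-type homodimers that mask the defect. Here both copies belong to one chain that stays whole and monomeric, so neither can leave.

We will therefore compare rates directly, calculating retained arm-dependent activity as (mutant − double deletion)/(wild type − double deletion), with uncertainty from independent preparations. If the pattern replicates, we will report that the nearer arm is dispensable for stimulation in this construct and the farther arm is required.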